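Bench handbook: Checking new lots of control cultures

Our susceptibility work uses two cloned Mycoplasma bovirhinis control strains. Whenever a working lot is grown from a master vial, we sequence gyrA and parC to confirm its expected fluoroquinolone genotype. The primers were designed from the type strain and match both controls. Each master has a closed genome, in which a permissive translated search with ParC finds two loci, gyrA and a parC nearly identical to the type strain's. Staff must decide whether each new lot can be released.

A wild-type parC read can mislead in this species when a strain also carries the divergent homolog parC′, where a Ser80 substitution can go unseen. The closed genomes show that neither control has that gene, so the usual two reactions are sufficient.

1. Extract DNA from each lot separately, because mixed templates can combine alleles from different strains.

2. Amplify gyrA and parC with the existing primers. Include master DNA to show that the reactions work and a water blank to reveal contamination.

3. Repeat any failed reaction. Both genes are known to be present, so a missing product leaves the check incomplete.

4. Sequence both strands across GyrA codons 70–90 and ParC codons 67–87, in Escherichia coli numbering, because these stretches contain Ser83 and Ser80 respectively.

5. Compare the reads with the master genome. Accept a wild-type parC result as it stands, since there is no second homolog to examine.

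6. Release lots that match. Regrow any lot with a confirmed difference or mixed peaks, as it may no longer represent the control.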